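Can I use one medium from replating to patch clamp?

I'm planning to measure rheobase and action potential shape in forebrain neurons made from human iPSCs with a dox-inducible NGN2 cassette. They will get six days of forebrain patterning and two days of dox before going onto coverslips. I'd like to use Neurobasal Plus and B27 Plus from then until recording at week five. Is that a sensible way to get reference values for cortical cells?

You need two media. Put the cells on coverslips in ordinary Neurobasal with retinoid-free B27, and save both Plus bottles for a week later.

Freshly replated NGN2 neurons become more posterior in Plus, and your six days of patterning won't protect them. Expression of genes such as HOXA1 goes up sharply, while message for TBR1, a cortical marker, goes down. You would still see action potentials at the rig, so you could collect a whole set of "cortical" reference values without realizing the cells had changed.

Holding off for seven days avoids most of this, probably because the neurons have stopped listening to regional signals by then. You still get active cells, and about four in five should stain for FOXG1 at two weeks, with a similar fraction for TBR1. Those are more useful stains here than BRN2 or CUX1/2, which even unpatterned NGN2 neurons express.

Leave your patterning and dox as they are, call coverslip day zero, and feed with Plus from day seven until you patch.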